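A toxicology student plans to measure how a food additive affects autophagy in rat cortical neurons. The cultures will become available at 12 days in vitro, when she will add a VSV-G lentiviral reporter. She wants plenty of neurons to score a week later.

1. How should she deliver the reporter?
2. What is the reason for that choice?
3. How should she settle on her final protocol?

1. She should add fresh Type I-S bovine testicular hyaluronidase with the vector at 10–30 U/mL, never more, for a minimum of two days.

2. Established neurons often escape transduction by vector alone. The enzyme raises the proportion reached, and these concentrations by themselves add no detectable death.

3. Normal physiology is not guaranteed, so she should compare sister wells at 0, 10 and 30 U/mL after a week. She should choose the lowest dose giving usefully more reporter-positive neurons, and drop the enzyme if it adds none, costs neurons or shifts the autophagy signal.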